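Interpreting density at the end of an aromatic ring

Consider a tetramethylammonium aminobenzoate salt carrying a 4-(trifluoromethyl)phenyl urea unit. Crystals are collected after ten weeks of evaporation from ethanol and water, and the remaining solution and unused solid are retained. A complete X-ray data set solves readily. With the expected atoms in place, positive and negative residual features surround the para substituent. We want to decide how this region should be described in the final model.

A difference map approximates the true density minus the modelled density. Residuals can therefore arise from wrong positions or wrong elements. A disorder model addresses only the first, yet prolonged standing in wet solvent can convert this kind of aryl CF₃ into COOH. Each test follows from that change.

Begin with scattering. CF₃ has 6 + 27 = 33 electrons, whereas COOH has 6 + 16 + 1 = 23. Partial fluorines with large displacements can smear out the excess ten, so an improved fit after splitting proves little. We must instead refine without the terminal atoms and see what returns.

Bonding predicts the answer. A tetrahedral CF₃ carbon produces three maxima at about 1.33 Å, separated by 106°, which rotation may blur into a ring. A trigonal carboxyl carbon produces two, separated by about 123° and generally near the aromatic plane. Both attach through a 1.49 Å bond, making that length uninformative.

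Composition supplies independent confirmation:

Δm = m(COOH) − m(CF₃) ≈ 44.9977 − 68.9952 ≈ −23.998 Da.

Hence we compare unused solid with mother liquor by high-resolution negative electrospray. Because crystallisation is selective, we also measure washed crystals. Where available, fluorine NMR should show the resonance near −60 ppm disappearing upon conversion.

The model now follows. Confirmed fluorine justifies two restrained orientations, and only both species in the crystals justify a mixture. Carboxyl calls for two freely refined oxygens, at about 1.21 and 1.31 Å if protonated or 1.25 Å each otherwise. Those distances, residual density and O···O separations of 2.5–2.7 Å locate the hydrogen. Since hydrolysis generates acid, the cation count and formula need reassessment. A correct result has featureless residuals, reasonable displacements, neutrality and the observed mass.

None of this predicts how often conversion happens; evidence is sparse and the mechanism unsettled. If found, it means reporting a different compound, retesting stored analogue solutions and seeking the parent through faster, dry growth from fresh solid.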